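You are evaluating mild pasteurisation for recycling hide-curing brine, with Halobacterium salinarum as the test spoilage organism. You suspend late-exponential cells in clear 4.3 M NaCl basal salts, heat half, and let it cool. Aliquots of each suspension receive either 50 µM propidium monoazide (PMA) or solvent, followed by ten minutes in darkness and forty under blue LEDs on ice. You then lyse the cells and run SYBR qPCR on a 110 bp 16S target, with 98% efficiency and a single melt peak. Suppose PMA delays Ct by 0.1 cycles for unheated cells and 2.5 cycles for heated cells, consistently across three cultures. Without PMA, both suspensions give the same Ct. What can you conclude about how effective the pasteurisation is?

Begin with the arithmetic. At 98% efficiency, a delay of 2.5 cycles is about a 5.5-fold reduction in amplifiable DNA, leaving roughly 18% of the signal. The customary reading would be that heating killed about 82% of the cells. That requires PMA to silence nearly all the DNA in every dead cell.

PMA is normally used in dilute buffers, where the positively charged dye binds readily to negatively charged DNA before light fixes it in place. Your cells are in 4.3 M NaCl. That much salt screens the attraction and should weaken binding considerably. Even a completely killed suspension might therefore show only a small delay. The short target adds to the difficulty, because a sparsely modified genome will contain many untouched stretches of 110 bases.

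Do the controls resolve this? Equal Ct values without PMA argue against DNA loss during heating. The efficiency and melt peak make faulty amplification unlikely, and forty minutes is a generous light exposure. The unheated result suggests that intact cells exclude the dye, but poorly working dye would give that result too. Agreement across three cultures rules against chance, while leaving any shared chemical limitation untouched. Nothing here shows what complete killing looks like in this brine.

Nor can you simply repeat the staining in ordinary buffer. Halobacterium lyses at low salt, so you would destroy the survivors you meant to count.

You can conclude that heating damaged the membranes of many cells, probably most, but you cannot assign a kill percentage or say that 18% survived. I think it likely that the assay understates the kill, and I am confident that these data cannot distinguish modest killing from nearly complete killing. Before judging the process, plate dilutions of heated and unheated suspensions on high-salt medium, allow a couple of weeks or more for injured cells to form colonies, and take the log reduction from those counts.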